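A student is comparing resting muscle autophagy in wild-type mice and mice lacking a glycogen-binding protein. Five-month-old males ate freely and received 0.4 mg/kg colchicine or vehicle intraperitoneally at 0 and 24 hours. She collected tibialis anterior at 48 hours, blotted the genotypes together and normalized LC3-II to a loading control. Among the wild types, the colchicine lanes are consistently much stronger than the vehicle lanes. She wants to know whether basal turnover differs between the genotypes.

Question 1. Most people would start by subtracting vehicle from colchicine values and comparing genotypes. When would that mislead?

It misleads when colchicine fails to raise LC3-II in fed wild types, leaving real differences undetectable. The rise is usual, but some laboratories miss it for unknown reasons, so check each colony. After a failure, basal flux is unresolved, and one adds approved, closely monitored groups briefly fasted during treatment. Extra colchicine is unsafe, as 0.6 mg/kg can be fatal.

Question 2. Does this student need fasted groups?

She does not. Her fed wild types clearly accumulated LC3-II, so her positive control worked. The other reason to withhold food is to study induced flux, and her question concerns basal turnover.

Question 3. How should she finish?

She should proceed with the ordinary subtraction. For each genotype, flux equals mean normalized LC3-II with colchicine minus the mean with vehicle. She then tests the genotype-by-colchicine interaction in a two-way ANOVA. A reliably smaller increase in the mutants would support lower basal flux.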